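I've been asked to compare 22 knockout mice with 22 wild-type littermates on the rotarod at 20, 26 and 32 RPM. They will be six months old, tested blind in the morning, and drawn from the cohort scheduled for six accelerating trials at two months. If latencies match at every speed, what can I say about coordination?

I would be measuring the response to a challenge that the subjects have met before. Repeated or sustained challenges often lose their effect, probably through adaptation, so a late reading understates the original sensitivity. Virologists can see this with a drug that neutralises acidic cell compartments: given throughout infection it spares virus yield, but added midway it cuts yield sharply, possibly because the cells have no time to adjust.

My challenge is the rod, and the accelerating trials are the time to adjust. Clumsy knockouts that can still learn might gain more than their littermates, and I would wrongly call them normal.

The evidence is thin, but a few sessions, even on another protocol and shared equally, may hide a clear deficit at all three speeds. I can't count on four months erasing that. So I would write, "In mice previously tested on the accelerating rod, latencies did not differ detectably; a compensated deficit cannot be excluded." To say more, I'll reserve untested littermates now and run them at six months.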